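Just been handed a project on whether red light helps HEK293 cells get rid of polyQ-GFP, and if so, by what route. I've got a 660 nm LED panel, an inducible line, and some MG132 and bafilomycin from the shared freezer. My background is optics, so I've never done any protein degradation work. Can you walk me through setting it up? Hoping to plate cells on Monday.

First establish whether light speeds removal, and save the inhibitors for round two. You'll make a batch of protein, switch production off, and measure its decay.

On Monday, seed poly-D-lysine-coated 12-well plates at about 25% confluence, including uninduced wells. Assuming a Tet-on line, add 1 µg/mL doxycycline on Tuesday. On Wednesday, wash gently three times and switch to phenol-red-free medium with tetracycline-free serum.

Start with 10 mW/cm², measured at the cells, for 100, 300 or 1,000 seconds daily (1, 3 or 10 J/cm²). Handle a separate dark plate identically, and keep medium temperatures within about 0.5 °C.

At 0, 24 and 48 h, image GFP and count aggregates in triplicate wells. Measure total GFP per well alongside cell counts, because division dilutes the signal. Confirm with an anti-GFP western blot and a filter trap for aggregates, since clumping can masquerade as clearance.

If the effect holds in three independent runs, compare light and dark with DMSO, 5 µM MG132 (blocks proteasomes) or 100 nM bafilomycin (blocks lysosomes). Add them an hour before illumination and limit exposure to 8 to 12 h, as both become toxic. A drug that shrinks the light versus dark difference implicates its route.

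Freezer stocks can be dead, so test them meanwhile by blot. MG132 should increase ubiquitinated proteins, and bafilomycin should increase LC3-II.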